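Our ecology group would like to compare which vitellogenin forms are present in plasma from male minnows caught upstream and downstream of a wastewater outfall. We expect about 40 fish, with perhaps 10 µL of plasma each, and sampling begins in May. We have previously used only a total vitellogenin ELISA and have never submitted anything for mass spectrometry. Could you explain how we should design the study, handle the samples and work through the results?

I'd use discovery LC-MS/MS to find which vitellogenins are present, then targeted PRM to compare them across individual fish. Ten microlitres is plenty, since digestion needs only 1 to 2 µL. Contact a facility before May and check that your species' vitellogenin sequences are available, because distinguishing forms requires peptides unique to each. If they aren't, sequence liver RNA from a mature female.

Aim for 20 size-matched males per location, sampled in the same week, ideally across several sites. Confirm sex from the gonads, and collect female plasma as a positive control and pilot material.

Collect blood into heparinised capillaries, keep it on ice and spin within an hour, at about 2,000 g for ten minutes. Vitellogenin degrades readily, so freeze separate ELISA and MS aliquots on dry ice, then store at −80 °C. Tell the facility if you add aprotinin, which inhibits trypsin, and use separate tools for females.

Ask for separate, randomised runs with blanks and pooled QCs, identification at 1% FDR, and two or three unique peptides per form for PRM. In discovery data, even an absent form can pick up a few "unique" peptides, possibly through carryover or misassignment from a related form. If a form's peptides are weak and cover little of the sequence seen in females, leave it unconfirmed until checked by PRM.

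Compare each form's detection frequency and log abundance between locations, using your ELISA as a cross-check. Comparing amounts between forms needs isotope-labelled peptide standards. Upstream males may well have nothing detectable, so report those as below the detection limit rather than zero.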